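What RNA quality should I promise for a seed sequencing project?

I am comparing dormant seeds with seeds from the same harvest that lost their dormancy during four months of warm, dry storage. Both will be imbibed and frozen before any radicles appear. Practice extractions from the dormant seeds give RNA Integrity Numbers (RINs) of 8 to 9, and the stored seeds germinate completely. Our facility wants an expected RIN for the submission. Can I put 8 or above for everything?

That figure could be about two units too high for your stored seeds. Expect roughly 6 to 7 for them, which means a routine cutoff of 7 could remove one whole side of your comparison. Full germination does not guarantee intact RNA, and early imbibition should not be expected to close the gap. Storage damage and breakdown of stored transcripts are both plausible causes, though neither is proven.

Give the facility two forecasts. The estimate rests on narrow evidence from red rice, so check it by extracting a few samples of each group side by side. Consistently lower values in the stored seeds, with intact dormant controls, indicate a treatment effect that another extraction is unlikely to fix. Arrange acceptance of values near 6, and choose one tolerant library method for all samples.

RIN will then be confounded with dormancy status, so adjusting for it statistically can erase real differences. Also incubate both groups somewhere too cold for germination. If those stored seeds have low RINs yet cluster near the dormant ones, degradation is unlikely to explain a large divergence in your main comparison.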